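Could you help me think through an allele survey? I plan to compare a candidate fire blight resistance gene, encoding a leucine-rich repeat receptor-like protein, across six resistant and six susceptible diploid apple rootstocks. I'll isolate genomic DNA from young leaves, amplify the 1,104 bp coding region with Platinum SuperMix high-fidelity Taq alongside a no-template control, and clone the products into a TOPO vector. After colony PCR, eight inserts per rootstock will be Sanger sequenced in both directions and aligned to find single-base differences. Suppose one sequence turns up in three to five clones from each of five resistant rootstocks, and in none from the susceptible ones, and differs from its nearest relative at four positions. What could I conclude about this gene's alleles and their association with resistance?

Let's follow one template molecule. It leaves the leaf with its sequence intact, then is melted and copied every few minutes for about thirty cycles. Its descendants occasionally acquire errors, and an unfinished strand can anneal to the other allele and become a chimera. Once in a bacterium, that copy is preserved, so reading both strands confirms its mistakes too. We should therefore distrust singletons, but scattered errors won't recreate the same four differences in five independent reactions.

Could our primers also land on a paralogue? That is possible in apple's large receptor families, although three to five clones out of eight fits one allele of a heterozygote. More than two well-supported sequences in a diploid would warn us otherwise.

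Could our molecule be present in a susceptible plant but never picked? With even amplification, we would miss it only once in 256 heterozygotes.

We can conclude that this is a real sequence variant, most likely an allele, associated with resistance in this panel (five of six versus none of six). Resistant rootstocks often share ancestry, so we would need segregation in a cross to establish linkage, and a functional test to show that it causes resistance.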